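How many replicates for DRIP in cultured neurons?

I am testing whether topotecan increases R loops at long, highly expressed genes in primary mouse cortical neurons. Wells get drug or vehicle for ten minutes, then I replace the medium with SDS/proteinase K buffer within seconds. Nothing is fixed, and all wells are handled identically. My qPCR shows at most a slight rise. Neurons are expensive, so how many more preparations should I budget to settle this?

What stands out is that your neurons go from topotecan into SDS within seconds. Topotecan is a reversible Top1 poison, so at that moment many Top1 molecules are still attached to cut DNA. Detergent leaves them unable to finish the reaction, and the resulting nicks are thought to let adjacent R loops come apart during the prep. Vehicle wells are largely spared, which is why identical handling doesn't protect you. More replicates could just give you a more precise underestimate.

Spend your next preparation on letting the DNA reseal first.

1. When the pulse finishes, take off the drug and rinse gently with warm PBS.
2. Give every well 15 minutes at 37°C in drug-free medium. This is the essential change.
3. Aspirate, add SDS/proteinase K at room temperature, and scrape.
4. Put a hybrid-containing spike-in into each sample before the IP. Divide target percent input by spike-in percent input, then express treated relative to vehicle. State the pulse and washout times.

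Support for 15 minutes is limited to camptothecin at selected loci in human cancer lines, so check it for your drug and cells. Keep some wells on your old harvest, and look for larger gains in the washout wells.

In sister wells, check that the complexes have cleared. Lyse in 1% SDS without proteinase K, sonicate, and add 0.1 volume of 2.5 M KCl on ice. Wash and deproteinize the pellet, then run your usual qPCR on it. If drug-dependent enrichment lingers, test other intervals and take the shortest that gets near baseline, because hybrids may fade too.

If you can express catalytically dead RNase H1, crosslink at the end of the pulse, with no washout, and do R-ChIP. A gain that appears there and in washout DRIP, but is missing after direct lysis, points to loss during extraction. Then set your replicate number from the variability of the washout samples.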